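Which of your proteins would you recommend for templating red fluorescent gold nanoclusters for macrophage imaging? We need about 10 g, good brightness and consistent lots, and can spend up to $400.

I don't sell proteins, but I'd choose low-endotoxin bovine serum albumin. BSA reliably gives red clusters near 650 nm with quantum yields of a few percent, and the grade matters because endotoxin activates macrophages. Among low-endotoxin grades, prefer one that is at least 98% pure and ideally not defatted, since purity and, more modestly, bound fatty acids tend to improve brightness.

Get quotes for 10 g from a single lot from suppliers such as Sigma-Aldrich or Proliant, aiming for 0.1 EU/mg or less. Your budget is plausible, but confirm current prices and request a sample to test brightness first.

If that grade costs too much, optimize with ordinary fraction V and buy less of the clean material for cells. Recombinant human albumin is better for animal-free work, though probably over budget.

Use endotoxin-free water throughout, dialyze away the base and free gold, and test the finished clusters for endotoxin with a spike-recovery control.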